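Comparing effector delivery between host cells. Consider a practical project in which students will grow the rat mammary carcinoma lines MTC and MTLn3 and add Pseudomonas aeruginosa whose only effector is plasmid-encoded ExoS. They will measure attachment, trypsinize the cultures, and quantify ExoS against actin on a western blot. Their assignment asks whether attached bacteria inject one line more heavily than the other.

These measurements cannot answer the assignment. The two lines can bind nearly equal numbers of bacteria while differing several-fold in both internalization and trypsin-protected ExoS. Internal bacteria may account for the stronger band, or host Rho/ROCK activity may increase entry and injection independently. Neither account has been established, so the band is properly called protected, cell-associated effector.

The essential addition is a separate count of bacteria inside and outside the cells. Parallel chamber slides are infected, starting at 10^7 CFU/ml for 3 hours. External bacteria are labeled with anti-lipopolysaccharide antibody, and after fixation and permeabilization all bacteria receive a second color. Unpermeabilized controls should show both colors on each labeled bacterium. About 150 cells per condition are scored across several infections, with second-color-only bacteria classed as internal.

Students then compare the between-line ratios of internal counts and band intensities, without using one to correct the other. Consistently greater uptake in the line with more ExoS makes the blot ambiguous, while similar uptake still does not prove injection. Unless both lines essentially lack internal bacteria and match in binding and viability, students should submit both results and leave the delivery route open.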